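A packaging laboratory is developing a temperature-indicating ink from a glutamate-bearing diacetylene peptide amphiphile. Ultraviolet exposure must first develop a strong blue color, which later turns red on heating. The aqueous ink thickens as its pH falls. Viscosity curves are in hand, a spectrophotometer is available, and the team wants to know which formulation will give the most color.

Most people would acidify first, expecting thicker ink to align more monomers. But visible absorbance arises from conjugated polymer, which apparently forms only where neighbors have the right geometry. Viscosity reflects interactions between assemblies, so removing charge can raise it while reducing color.

Since A = εcl, the area S = ∫A dλ over 400–700 nm roughly tracks polymer at fixed path length. Therefore start with liquid ink at pH 7, irradiate it alongside equally concentrated samples at pH 5 and 9, and refine around the largest S. Evidence for a neutral optimum is limited, so let S decide.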